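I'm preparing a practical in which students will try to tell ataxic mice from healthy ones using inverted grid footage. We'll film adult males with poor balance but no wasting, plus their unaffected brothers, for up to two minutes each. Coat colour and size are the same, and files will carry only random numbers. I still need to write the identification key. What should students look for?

Students often guess from labels or appearance, but your numbered files and similar-looking mice close off those routes.

What your key must handle is a behaviour that looks like trouble to a newcomer and may actually demand skill. Observers tend to equate holding tight with doing well. Yet it is probably the best performers who can manage with the fewest holds, so intuition can sort them consistently into the wrong pile.

Your class will see one mouse suspended by its front paws and another with all four planted. Left to themselves, many will diagnose the first, and are likely to have picked the healthy brother. Timing the falls may not correct them, since both can last most of the trial.

State in the key that releasing the hindlimbs while the forelimbs hold suggests better motor function. Healthy mice may do it a few times per trial, and ataxic mice hardly ever. The ataxic sign is keeping the hindpaws attached and pausing, for less than 3 s on average.

Have students tally releases, count stops of about 1 s or longer, and add up the time spent still. Missed grasps and slips straight into a fall go in a separate box. Because the pattern is documented in only one model, check it against your own mice's beam walking, and settle the pause threshold on coded pilot clips before printing the key.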